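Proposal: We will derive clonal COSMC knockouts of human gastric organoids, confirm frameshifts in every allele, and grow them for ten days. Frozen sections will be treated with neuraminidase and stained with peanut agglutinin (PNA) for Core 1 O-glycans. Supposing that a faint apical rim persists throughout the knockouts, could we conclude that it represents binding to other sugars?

Review: This inference disables one contributor and then inspects only the end product. If a second contributor exists, its output gets assigned to something else. Immunologists meet this when certain adjuvants suppress T cells in culture: blocking nitric oxide barely relieves the suppression, because prostaglandin E2 keeps it going.

Here the contributor is a chaperone for the Core 1 synthase, C1GALT1, and you risk dismissing authentic product as cross-reactivity. Complete COSMC knockouts of HEK293 cells can retain weak PNA staining, probably because COSMC2, once presumed a pseudogene, is an inefficient substitute. In organoids this is only a suspicion, but frameshifts cannot exclude it.

Please add a C1GALT1 knockout and image both at the same long exposure. If the rim exceeds that background, delete COSMC2 in the COSMC knockout, which should remove the excess if it is responsible. Until then, describe Core 1 as "strongly reduced" and acknowledge that the rim may be real.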